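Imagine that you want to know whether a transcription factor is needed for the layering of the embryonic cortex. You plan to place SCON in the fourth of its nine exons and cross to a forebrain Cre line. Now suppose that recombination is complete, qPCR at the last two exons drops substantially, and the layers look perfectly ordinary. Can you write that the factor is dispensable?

You first need to know what the remaining RNA encodes. Cre removes the cassette's branch point, but the donor survives, and it can splice to exon five. Out go your stop codons, along with the tail of exon four. At a locus that behaves this way, a minority of transcripts are already shortened before Cre, and just about all are afterwards.

Different labs see different things, so look for yourself. Take wild-type, unrecombined and recombined forebrain, amplify from exon three to exons five and six, and sequence the bands. Then put an exon four–five qPCR beside your distant one, which cannot see the deletion. Normalise each to a reference gene and wild type, using 100 × 2^(−ΔΔCt).

Say the tail is missing, and its length divides by three. My suspicion would be that a shorter protein might still do the job. My first try would be moving the cassette so that the same skip shifts the frame into an early stop. For now, examine the protein, and keep “dispensable” out of your paper.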